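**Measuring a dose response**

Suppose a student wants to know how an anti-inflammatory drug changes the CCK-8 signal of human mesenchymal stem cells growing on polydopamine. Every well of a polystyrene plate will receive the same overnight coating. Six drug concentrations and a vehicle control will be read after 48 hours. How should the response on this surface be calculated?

The usual calculation divides treated by control signal, which misleads about a drug if the wells also differ in surface. Heavy polydopamine alone strengthens attachment but slows division, putting signal above uncoated plastic early and below it at 24–72 hours. Laboratories differ on this, so growth studies should check signal and cell number early and late against uncoated wells, and favor light coatings or collagen. Here, however, the vehicle wells share the coating and already contain its effect. Subtract cell-free blanks, divide by the vehicle mean, and plot the curve as usual.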